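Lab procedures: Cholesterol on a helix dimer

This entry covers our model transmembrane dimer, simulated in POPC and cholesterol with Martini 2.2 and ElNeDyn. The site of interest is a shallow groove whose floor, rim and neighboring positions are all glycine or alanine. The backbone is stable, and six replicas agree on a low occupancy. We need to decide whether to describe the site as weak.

Occupancies from these models can mislead when a bulky side chain swings from the core into the membrane, reshaping a groove while the network keeps the backbone steady. Here, only glycine and alanine lie in or beside the site. Neither has a separate side-chain bead in Martini 2.2, so there is nothing to swing out. Use the ordinary analysis, with no added restraints.

1. Discard the initial period of lipid mixing, because early contacts reflect where cholesterol was placed.
2. Fix one contact definition for all replicas, so that their values are comparable.
3. Divide occupied frames by analyzed frames in each run. Report the mean and spread across runs, since successive frames are correlated.
4. Confirm that cholesterol arrives and leaves repeatedly. A low value based on a handful of visits is poorly determined.
5. Compare the groove with similarly sized lipid-facing patches, because some contact occurs by chance.
6. If sampling is adequate and enrichment is slight, describe the site as weak in this model at this cholesterol concentration. The existing runs are sufficient for that conclusion.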